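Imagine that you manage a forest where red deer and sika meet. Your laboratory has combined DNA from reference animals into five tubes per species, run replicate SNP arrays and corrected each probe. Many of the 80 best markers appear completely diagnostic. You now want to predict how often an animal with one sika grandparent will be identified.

An array reading mixed DNA can mistake a rare allele for an absent one. That may help explain why Fst comes out high, even in held-out tubes. Evidence on the amount is thin, so measure it by also genotyping some of those deer one by one.

Before simulating offspring, pull every 0 and 1 inward, initially by 0.025. Next nudge both species together: for each frequency f, take the first Beta(200f, 200(1 − f)) draw closer to the other species. Has panel Fst fallen by at least your measured overshoot? If not, repeat with a constant below 200.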